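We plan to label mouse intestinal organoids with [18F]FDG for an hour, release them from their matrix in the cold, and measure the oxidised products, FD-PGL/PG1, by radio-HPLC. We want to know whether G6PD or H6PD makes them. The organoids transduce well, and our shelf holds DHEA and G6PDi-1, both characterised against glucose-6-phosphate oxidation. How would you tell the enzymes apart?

Those drugs earned their reputations on a different molecule from the one you will trace. Changing the substrate can change an inhibitor's effect, and living tissue adds effects on transport and disposal. If your fluorinated products survived treatment, you might award them to H6PD by default.

In cancer lines, both drugs can actually raise uptake and FD-PGL/PG1, although the metabolite drops with G6PD knockdown and scarcely responds to H6PD knockdown. The mechanism is unsettled and reports conflict, so for organoids this is a suspicion to test.

Transduce separate batches with knockdown constructs against each enzyme, plus a non-targeting control. Blot for both proteins, starting around 72 hours, and label in 1 g/L glucose once they are depleted. Assign the products according to which knockdown lowers them. If you include the drugs, first compare their effects on FDG-6-phosphate and glucose-6-phosphate in organoid lysates.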